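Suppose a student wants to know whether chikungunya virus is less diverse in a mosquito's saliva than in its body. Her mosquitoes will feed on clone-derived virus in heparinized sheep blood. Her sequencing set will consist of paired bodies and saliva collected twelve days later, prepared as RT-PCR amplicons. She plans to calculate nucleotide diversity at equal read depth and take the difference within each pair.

**1. When can a feeding experiment like this give a misleading picture of diversity loss?**

It can do so when the sequenced bloodmeal is the starting point. In this system, certain meal batches show extra low-frequency G>U calls, which raise nucleotide diversity severalfold. Anyone using a meal as a baseline should first compare the twelve substitution types across batches and accompanying mosquito samples at matched depth.

**2. Could that effect distort this student's comparison?**

No. Both members of each pair are day-twelve mosquito samples, and no bloodmeal measurement enters her calculation. Bodies and saliva taken at that time lack the excess, even when the mosquitoes drank from an affected batch.

**3. How should she analyze her reads?**

She should apply her ordinary quality criteria and retain every substitution type, since removing G>U would sacrifice real variants for no benefit. She should then proceed as planned, subtracting body diversity from saliva diversity for each mosquito and reporting the average paired difference with a confidence interval.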